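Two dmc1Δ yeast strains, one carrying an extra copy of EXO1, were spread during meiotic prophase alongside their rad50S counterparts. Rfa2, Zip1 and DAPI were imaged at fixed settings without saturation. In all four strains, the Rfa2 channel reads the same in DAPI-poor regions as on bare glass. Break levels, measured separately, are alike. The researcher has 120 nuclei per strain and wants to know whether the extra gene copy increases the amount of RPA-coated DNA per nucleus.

Fluorescence is additive, so the light inside a nuclear outline is the sum of every source within it. For a spread covering A pixels, write:

T = S + C + A × b.

Here T is summed intensity, S comes from chromosomal foci and tracks, C comes from RPA clumps, and b is background per pixel. Ordinary background subtraction therefore returns S + C.

The term C matters when large RPA bodies occupy DAPI-poor regions, as happens increasingly in dmc1Δ rad51Δ cells with reduced Red1. Such bodies also form in rad50S cells, which cannot resect, so they must then be scored apart from the chromosomal signal.

In these images, however, DAPI-poor regions are no brighter than glass in any strain. Thus C is effectively zero, and the equation reduces to:

S = T − A × b.

The usual whole-nucleus measurement is appropriate, and clump masking would have nothing to remove.

1. Code the images and select Zip1-positive prophase nuclei by the same criteria in every strain.
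2. Outline each whole spread and record T and A.
3. Estimate b from nearby empty glass.
4. Calculate S for every nucleus.
5. Take the mean S of each rad50S counterpart as the baseline for breaks without resection, and subtract it from the matching dmc1Δ mean.
6. Divide the extra-copy result by the result for the normal strain. Repeat with independent cultures to estimate uncertainty.

To interpret this ratio, note that signal above baseline scales roughly with the number of unrepaired ends, the single-stranded length per end and the RPA bound per unit length. A ratio reproducibly above one indicates more RPA-coated DNA per nucleus, which answers the question. With similar break levels, it is also consistent with longer tracts, although a claim about their length would need a hotspot Southern blot.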